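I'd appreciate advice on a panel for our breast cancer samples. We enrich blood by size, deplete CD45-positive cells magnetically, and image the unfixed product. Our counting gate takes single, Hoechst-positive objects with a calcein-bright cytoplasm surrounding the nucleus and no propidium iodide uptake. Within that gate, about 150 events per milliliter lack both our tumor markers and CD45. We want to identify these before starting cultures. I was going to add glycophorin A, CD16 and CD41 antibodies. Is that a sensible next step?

Yes, extending the lineage panel suits this population. That approach disappoints when events are counted on DNA alone, because size sorting and depletion can leave many bare nuclei. Those have no surface antigens and need a positive stain such as concanavalin A. Your gate, however, requires cytoplasm that retains calcein and a membrane that excludes propidium iodide. A bare nucleus would fail both requirements, so you are asking about intact cells and can proceed as planned.

1. Choose fluorophores that your instrument can separate from the existing dyes. Prepare single-stain controls, paying particular attention to spillover from bright calcein.
2. Titrate the new antibodies and set thresholds with fluorescence-minus-one controls. Keep your present viability gate.
3. Stain fresh product, collect brightfield with the fluorescence images, and set aside tumor-marker-positive cells.
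4. Count cells with CD45 or CD16 as leukocytes. CD16 helps reveal neutrophils whose CD45 is dim. Count nucleated glycophorin A-positive cells as erythroblasts, checking that the signal does not come from an adjacent red cell.
5. Call a cell a megakaryocyte only if CD41 outlines its membrane and its morphology agrees. Isolated spots indicate adherent platelets.
6. Leave cells with conflicting markers, or none, unassigned.
7. Divide each count by the input blood volume, and also by the total number of gated, tumor-marker-negative cells. Run healthy donor blood through the same procedure for reference.

Label the results as the composition of the viable background, since that is what your gate measures. If many cells remain unassigned, check antibody performance first and then consider additional lineages. Some could be tumor cells that lack your chosen markers, so avoid calling them normal by default when you interpret the cultures.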